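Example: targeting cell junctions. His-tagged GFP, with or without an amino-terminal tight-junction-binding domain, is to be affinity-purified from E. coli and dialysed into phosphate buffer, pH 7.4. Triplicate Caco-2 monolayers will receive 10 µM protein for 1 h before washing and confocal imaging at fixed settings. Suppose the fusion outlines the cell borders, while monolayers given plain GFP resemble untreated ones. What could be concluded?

I want to know what separates these two proteins besides the ability to bind. They share the GFP, tag, expression host, buffer and concentration, and the imaging settings are fixed. Brightness per molecule need not cancel, though, because an amino-terminal domain could impair GFP folding. But that would dim the fusion, which is the protein giving the signal. It could make me underestimate binding, but it cannot create an outline. To explain the contrast the other way, plain GFP would have to be almost nonfluorescent, which is unlikely and would be easy to notice in a 10 µM solution.

Next I consider whether the fusion is simply stickier, or is trapped between cells. Aggregates would tend to give scattered puncta or patches over the apical surface, rather than regular outlines. If the domain loosened junctions and let protein into the lateral spaces, unbound protein should largely leave again during washing. Neither is as good an explanation of a retained border pattern as binding. Meanwhile, plain GFP looking like untreated cells tells me that GFP, the His tag and autofluorescence do not produce that pattern themselves.

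I would conclude that the added domain remains functional in the fusion and directs GFP to cell borders in Caco-2 monolayers, as expected for tight-junction targeting, while GFP alone is not detectably retained. This is a qualitative localisation result that survives any dimming of the fusion. Placing the signal precisely at the tight junction would take z-sections with a marker such as ZO-1, and the images alone do not show barrier opening or transport across the monolayer.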